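An interface mutation is intended to reveal whether a protein must pair up to produce a response. In the kinase BRAF, the mutation R509H also reduces affinity for some inhibitors, probably by influencing the drug pocket. A response that disappears because less drug is bound can thus be misread as requiring pairs.

Linker replacement asks whether an enzyme needs the sequence of the stem that joins it to its membrane anchor. A linker of unsuitable length can reduce activity, possibly by impairing folding, even where another length works fully. Both methods overstate a requirement when a second property changes unnoticed.

The following case comes from RNA turnover.

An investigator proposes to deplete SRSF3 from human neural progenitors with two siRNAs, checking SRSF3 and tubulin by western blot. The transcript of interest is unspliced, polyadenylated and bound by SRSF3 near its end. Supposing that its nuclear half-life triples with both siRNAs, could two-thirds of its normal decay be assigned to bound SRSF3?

The calculation attributes everything that follows a protein's removal to a single activity. Yet one component often maintains others, and the measured defect then combines several losses. Targeting by bound SRSF3 is the counterpart of pairing or stem sequence, and decay capacity is the counterpart of drug affinity or folding. Any fall in capacity would make two-thirds an overestimate.

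In HeLa cells, SRSF3 knockdown also reduces the exosome adaptor NEXT, by an unsettled mechanism, so binding does not establish that stabilization is direct. Whether progenitors behave alike must be tested. The western should include the NEXT subunits RBM7, ZCCHC8 and MTR4, quantified against diluted control lysate, and the RNA assay should include a known NEXT substrate. Unchanged values would make this confound unlikely. Otherwise, the investigator should assign no fraction, and state that SRSF3 may act directly, through NEXT abundance, or both.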